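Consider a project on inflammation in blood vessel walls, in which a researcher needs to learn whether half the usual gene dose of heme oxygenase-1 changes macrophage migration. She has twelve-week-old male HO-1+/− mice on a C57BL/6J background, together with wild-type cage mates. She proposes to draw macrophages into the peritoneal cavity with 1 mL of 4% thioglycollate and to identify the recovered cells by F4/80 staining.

Most investigators would first count the cells on day 4 and take equal numbers to mean equal migration. In these mice the numbers are indeed comparable, but the inference is wrong. Heterozygous macrophages migrate less in transwells, and the blood monocytes also move less toward MCP-1. Why the total stays normal is unresolved, although reduced entry balanced by reduced exit is one possibility.

A challenge brings out the difference. On the fourth day, animals of each genotype receive an intraperitoneal injection of either 1.25 µg lipopolysaccharide (LPS) in 250 µL or PBS alone, followed four hours later by lavage. LPS markedly reduces the wild-type count without clearly reducing the heterozygous one. The quantity to test is the difference between these two reductions.

Because altered responsiveness to LPS could also produce that pattern, a transwell follows in every case. Each 5 µm insert receives 100,000 LPS-unexposed macrophages in serum-free medium containing 0.5% BSA, above wells with or without 10 ng/mL MCP-1. Count the undersides at 18 hours, and judge motility from those values.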